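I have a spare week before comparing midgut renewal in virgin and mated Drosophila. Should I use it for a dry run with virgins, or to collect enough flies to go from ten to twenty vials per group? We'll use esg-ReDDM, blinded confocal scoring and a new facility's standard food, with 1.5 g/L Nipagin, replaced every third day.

Best answer: Ask whether anything besides the treatment will set all your controls apart. More replicates reduce random error, but a condition shared by one whole group shifts its mean however many you add.

All your virgin vials will lack larvae. Probably for that reason, they can develop a microbial slime on ordinary preserved food. This stimulates gut renewal in the controls, so twenty vials might only make you more confident that a real mating effect isn't there.

Take the dry run, and use it to look for slime. Match the real density, temperature and transfers, inspect daily, and check that few enterocytes are new after the week. If film develops, try 3 g/L Nipagin with matched solvent for both groups, and change food every day or two. Make sure that surfaces then stay clear, with normal survival and egg laying.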